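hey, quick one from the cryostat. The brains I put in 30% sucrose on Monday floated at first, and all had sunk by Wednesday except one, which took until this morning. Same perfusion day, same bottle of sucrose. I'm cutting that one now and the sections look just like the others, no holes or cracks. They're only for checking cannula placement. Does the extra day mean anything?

No, the extra day means nothing here. Sinking time varies with brain size, how well each one fixed and even a trapped air bubble, and two to three days is normal for a mouse brain in 30% sucrose. What matters is that it sank before you froze it, and sections without holes or cracks show that it was well cryoprotected.

Keep cutting and score the cannula placement just like the others. Collect every section around the track, since the deepest point is easy to miss. For future batches, go by sinking rather than by the calendar, and leave the early ones in sucrose at 4 °C until the last one catches up.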